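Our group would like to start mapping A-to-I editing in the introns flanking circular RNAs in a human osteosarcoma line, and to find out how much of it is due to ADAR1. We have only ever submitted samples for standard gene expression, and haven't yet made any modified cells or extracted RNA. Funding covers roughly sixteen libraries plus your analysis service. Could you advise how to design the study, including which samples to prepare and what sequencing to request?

I'd compare control and ADAR1-depleted cells using deep, stranded, rRNA-depleted total RNA sequencing. Specify this explicitly, because standard poly(A) selection loses most introns and circles.

Prepare four independent replicates each of a non-targeting control and two siRNAs targeting both ADAR1 isoforms, making twelve libraries. Use the remaining four for RNase R-treated aliquots of two control and two knockdown samples. These help confirm circles, but editing must be measured in the untreated libraries because RNase R destroys the linear flanking introns.

Pilot the knockdown at 10 to 20 nM for 72 to 96 hours, checking viability, protein loss and editing at a known site such as AZIN1. Knockdown gives a lower bound on ADAR1's contribution, since some protein remains. A CRISPR knockout is cleaner if you can spare about three months and the line tolerates it.

Even then, keep persistent calls: ADAR2 can sustain substantial intronic Alu editing, so an editing-free control requires knocking out both enzymes. Its contribution varies between lines, so pilot a combined knockdown and sequence a few flanking Alus. If editing falls further, add that as a fourth group, with three replicates per group.

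Aim for 5 micrograms of RNA per sample with RIN above 8, and treat it with DNase, since genomic DNA looks like unedited intron. Request paired-end 150-base reads, with about 100 million pairs per total RNA library and 40 million per RNase R library.

For analysis, ask for back-splice junction calls, inverted Alu annotation, SNP filtering and editing pooled per flanking Alu, as individual sites will often have thin coverage. Keep spare RNA for amplicon sequencing of the most interesting introns.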